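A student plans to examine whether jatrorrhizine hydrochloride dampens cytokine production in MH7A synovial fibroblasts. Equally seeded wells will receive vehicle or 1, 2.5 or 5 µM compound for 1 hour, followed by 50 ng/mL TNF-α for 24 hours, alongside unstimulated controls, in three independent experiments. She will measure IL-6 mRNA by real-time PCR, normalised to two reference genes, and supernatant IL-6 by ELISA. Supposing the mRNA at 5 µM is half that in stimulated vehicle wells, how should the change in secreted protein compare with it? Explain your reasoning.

The two readouts cover different periods. PCR captures the message present at 24 hours, whereas ELISA measures the IL-6 accumulated throughout. If inhibition began late, early secretion would dilute the effect on protein. With an hour of pretreatment and continuous exposure, though, there is no particular reason to expect a large mismatch.

Toxicity could also separate them, because losing cells lowers supernatant IL-6 without necessarily changing normalised mRNA. To halve the protein by itself, it would have to remove about half the productive cells for much of the day. That is unlikely at 5 µM jatrorrhizine, and she can check by counting viable cells in TNF-treated wells with and without compound.

Jatrorrhizine is also coloured and can bind nucleic acids, so it could in principle disturb either assay. However, RNA purification and the ELISA washes should leave far too little to matter at detection.

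She should therefore expect secreted IL-6 to fall by a broadly similar amount, to roughly half the stimulated vehicle value. IL-6 is secreted as it is made, with little storage, so output generally follows message. The match need not be exact, since it depends on how steady the suppression is over the 24 hours.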